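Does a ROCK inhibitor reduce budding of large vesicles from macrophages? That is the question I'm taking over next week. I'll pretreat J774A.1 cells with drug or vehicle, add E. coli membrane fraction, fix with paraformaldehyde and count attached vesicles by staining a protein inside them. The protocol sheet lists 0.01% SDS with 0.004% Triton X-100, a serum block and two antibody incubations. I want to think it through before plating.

That detergent step removes these vesicles despite fixation. If it strips my vehicle controls, an effective inhibitor could look useless.

I'll cut it to 0.0015% SDS and 0.0006% Triton in PBS, for 8 minutes at room temperature, and keep later solutions detergent-free. Drug and vehicle coverslips will get the same slow washes, with no shaking or direct pipetting.

Mild staining still loses many vesicles, so each count means "at least this many." I'll compare the arms on that basis and report the drug's effect as a change in vesicles retained per cell.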